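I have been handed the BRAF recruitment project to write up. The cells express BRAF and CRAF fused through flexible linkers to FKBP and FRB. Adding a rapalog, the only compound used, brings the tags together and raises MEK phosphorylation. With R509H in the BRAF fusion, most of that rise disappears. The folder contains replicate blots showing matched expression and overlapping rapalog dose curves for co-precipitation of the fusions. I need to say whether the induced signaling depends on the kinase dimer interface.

Before I interpret a drug response that vanishes in a mutant, I want to know where the drug binds. With an ATP-site inhibitor, the pocket and the dimer interface belong to the same domain, and R509H can weaken binding. Less signal might then simply mean less drug bound, and I would need affinities for both proteins.

This rapalog binds FKBP and FRB. Those are separately folded tags, identical in both conditions, and the mutation sits beyond a flexible linker. The overlapping co-precipitation curves confirm that the compound does its job equally well in the two settings. There is no occupancy difference to chase, so purifying kinase domains for binding assays would add nothing.

I will do the usual analysis. I will divide phospho-MEK by total MEK, compare rapalog with vehicle within each replicate, and plot the induced change for both constructs on one scale with its uncertainty. The expression and co-precipitation controls will go alongside. My conclusion will be that full rapalog-induced signaling depends on an intact BRAF dimer interface.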